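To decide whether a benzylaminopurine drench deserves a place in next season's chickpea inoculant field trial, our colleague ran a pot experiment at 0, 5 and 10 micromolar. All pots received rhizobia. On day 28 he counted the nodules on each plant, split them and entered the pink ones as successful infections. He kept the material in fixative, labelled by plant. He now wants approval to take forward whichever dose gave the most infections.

Counts like these arise from two processes. Rhizobia induce infected nodules, while benzylaminopurine (BAP) can induce pseudonodules without them. In chickpea, pseudonodules can turn pink within three to four weeks and have peripheral vascular bundles. If half his pink structures are pseudonodules, his count is doubled, and the winning dose might actually inhibit infection. Approval should wait until he has scored the cells.

1. Grow uninoculated BAP-treated plants as negative references, inoculated solvent-treated plants as positive references, and uninoculated solvent controls to reveal contamination.
2. Count every nodule-like structure and section through its centre, including all the pink ones. Cut 100 micrometre vibratome sections in 3% agarose. A razor is acceptable once its sections distinguish the references.
3. Stain with 0.05% toluidine blue at pH 4.4, setting the time on references fixed like his samples.
4. Score large central cells with dark purple contents as infection. Score a structure uninfected when several sections show only smaller cells with clear interiors. Disregard wall staining and list decayed material as unscorable.
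5. If there are too many, sample randomly within each plant and multiply its total count by its sample's infected fraction. Never borrow a fraction from another dose.
6. Check about ten fresh pseudonodules from different plants for rhizobia. Surface-sterilise in 1% sodium hypochlorite for five minutes, rinse, crush and plate on rhizobial medium at 28°C, with true nodules alongside as a positive control. Other bacteria may grow, so test whether any isolates nodulate sterile-grown chickpea seedlings without cytokinin.

He can then rank doses by infected nodules per plant, remembering that this does not measure nitrogen fixation. The evidence for pink pseudonodules is limited and qualitative, and error rates on plants given both BAP and rhizobia are unknown. His own references and sections must show how much the ranking changes.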